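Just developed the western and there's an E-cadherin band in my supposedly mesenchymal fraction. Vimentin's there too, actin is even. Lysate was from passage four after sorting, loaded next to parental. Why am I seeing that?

Most likely the culture contains epithelial cells again. Four passages is enough for a few sorting contaminants to expand, or for some mesenchymal cells to revert. A western averages the population, so it cannot distinguish that mixture from cells expressing both proteins.

These are the possibilities, in the order I would consider them:

1. The culture has become mixed. Look for cobblestone islands among the spindle cells and rerun your sorting panel. If an epithelial population has returned, re-sort with tighter gates and doublet exclusion, check purity, and use the cells within one or two passages.

2. The cells are in a hybrid epithelial and mesenchymal state. This is common in carcinoma lines, and gates such as CD44-high/CD24-low do not guarantee E-cadherin loss. In that case nothing has failed, but add an EpCAM-low or E-cadherin-negative gate if you need a more mesenchymal fraction.

3. Parental lysate spilled into the lane. This is plausible if the band is faint or strongest on the side next to parental, and even actin would not exclude it. Rerun with an empty lane between them, adding a negative control such as MDA-MB-231 if you have it.

The most informative quick test is to co-stain the current culture and parental cells for E-cadherin and vimentin. Separate E-cadherin-positive patches indicate a mixture, while both proteins in most cells indicate a hybrid state. No E-cadherin, with parental staining properly, points back to the blot. If you use flow instead, detach without trypsin, which can cleave E-cadherin.

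Also quantify the band against parental on an unsaturated exposure. If E-cadherin is much lower and vimentin higher, you still have a mesenchymal-enriched fraction, which may be all your experiment needs.

At the next sort, freeze a pellet on the day and at each passage to see whether the band starts out present or builds up. If it keeps returning, check the medium. Attached CD44-high transformed mammary cells can produce epithelial cells in serum-free mammosphere medium, yet stay mesenchymal for about a month in supplemented medium with 10% serum. This varies between labs and lines, so split a sort between the two and restain after two weeks. Otherwise, use freshly sorted cells or derive several single-cell clones and screen them for stability.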